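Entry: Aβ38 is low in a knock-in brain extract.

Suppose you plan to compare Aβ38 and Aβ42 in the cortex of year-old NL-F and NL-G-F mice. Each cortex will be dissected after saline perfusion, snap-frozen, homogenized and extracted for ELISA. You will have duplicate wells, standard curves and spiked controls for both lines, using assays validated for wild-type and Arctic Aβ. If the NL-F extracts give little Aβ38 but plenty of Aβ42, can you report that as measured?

Yes, provided the ordinary assay controls pass.

Missing Aβ38 needs extra care when it comes from immunofluorescence on formic-acid-treated paraffin sections. In that preparation, limited evidence indicates that NL-F plaques show Aβ38 after Bouin's fluid but not after paraformaldehyde. NL-G-F plaques have a diffuse Aβ38 halo after paraformaldehyde and look compact after Bouin's or Davidson's. Nobody knows which appearance is native, so such staining calls for fixing the two hemispheres differently and comparing them.

Your cortex goes from the freezer into the homogenizer without meeting a fixative. Whatever causes the difference in sections, fixation cannot have lowered this reading, and a Bouin's comparison would not help you interpret it.

Check that the duplicates agree, that spike recovery is acceptable and that the readings fall within the standard curve. Correct for dilution and normalize to tissue weight. Give any value under the quantification limit as below that limit, without calling it zero. Then report the Aβ38 and Aβ42 concentrations for your extraction method and compare the lines as planned.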